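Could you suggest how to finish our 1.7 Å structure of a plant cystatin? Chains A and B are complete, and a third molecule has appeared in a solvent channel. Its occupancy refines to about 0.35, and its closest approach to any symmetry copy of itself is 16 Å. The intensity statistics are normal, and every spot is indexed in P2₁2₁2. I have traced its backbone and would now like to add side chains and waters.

Most people would first lower the contour and build in the measured cell, and here that is right.

It fails when a molecule with occupancy near 1/n overlaps its own symmetry mate. No contour level separates superimposed densities, so rebuilding in a temporary ordered supercell becomes worthwhile. Your third molecule stays 16 Å from its copies. Its density is faint but represents a single orientation, leaving a supercell nothing to separate.

Superpose chain A on your trace as a guide. In Coot, view the 2mFo−DFc map at roughly a third of your usual contour, and adjust side chains where the density supports it. Refine in REFMAC5 with NCS restraints and one occupancy for the whole chain. Occupancy and B factors are correlated, so compare its B factors with those of the neighbors it touches.

Add waters only at peaks with sensible hydrogen bonds, giving those that depend on this chain its occupancy. Check rotamers, R-free and an omit map, and then deposit as usual.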